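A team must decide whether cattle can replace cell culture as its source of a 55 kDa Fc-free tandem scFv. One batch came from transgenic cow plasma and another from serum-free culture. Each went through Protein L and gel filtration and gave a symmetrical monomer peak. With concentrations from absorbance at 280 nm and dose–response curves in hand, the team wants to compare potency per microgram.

1. Can the curves be compared directly?

No. Protein L can carry over bovine IgG, albumin–product complexes and kappa chains. The roughly 50 kDa kappa species coelutes with monomer, inflating absorbance and understating potency.

2. How should the plasma batch be prepared?

Insert Protein G after capture, keeping the Fc-free product that flows through while IgG binds. After gel filtration, discard the early, albumin-rich fractions.

3. What must precede the comparison?

Kappa may remain, so select fractions on silver-stained nonreducing gels resolving 50 from 55 kDa. Quantify both batches by product-specific ELISA, then repeat the curves with antigen-negative controls.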